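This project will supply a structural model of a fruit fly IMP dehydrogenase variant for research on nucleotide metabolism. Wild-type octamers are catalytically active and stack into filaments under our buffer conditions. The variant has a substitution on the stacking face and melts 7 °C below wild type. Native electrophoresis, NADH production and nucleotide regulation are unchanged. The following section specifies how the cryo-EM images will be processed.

The initial target will be the isolated octamer. The substitution's location and lower melting temperature suggest weakened stacking, which neither normal catalysis nor gel bands can rule out. A filament search might consequently discard the dominant species.

Blob diameters will match one octamer, with a second pick for pairs. Boxes will span 1.5–2 times each target's longest axis, and refinement will omit helical symmetry. This precaution rests on sparse evidence from another enzyme, so we will screen beside identically frozen wild type and introduce tracing if the variant shows filaments.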